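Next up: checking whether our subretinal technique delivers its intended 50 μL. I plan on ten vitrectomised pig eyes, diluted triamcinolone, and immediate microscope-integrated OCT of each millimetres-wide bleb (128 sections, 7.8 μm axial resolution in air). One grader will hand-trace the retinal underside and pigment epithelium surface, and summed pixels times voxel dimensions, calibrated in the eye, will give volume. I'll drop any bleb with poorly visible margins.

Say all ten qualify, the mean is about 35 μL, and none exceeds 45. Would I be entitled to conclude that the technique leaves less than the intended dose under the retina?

The shortfall is 15 μL, so any artefact must be about that large. Hand tracing is subjective, and one grader could be consistently biased. However, a bleb roughly 7 mm wide covers about 40 mm², so losing 15 μL requires misplacing the boundaries by nearly 0.4 mm throughout. Plausible errors of 20 to 30 μm amount to about 1 μL.

Triamcinolone, besides marking the fluid, scatters light and settles, potentially hiding the pigment epithelium or creating a false floor. A dilute suspension contains far too little solid to fill the missing volume, and all ten blebs had visible margins, so exclusion introduced no bias either. The fluid and ocular optics also alter image scale, but calibration in the eye accounts for this, and immediate imaging leaves little time for absorption.

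The syringe, cannula and retinal puncture can retain fluid or let it reflux. These would be real failures of delivery, and so would explain the result without undermining it.

The conclusion is therefore justified: in these pig eyes, the technique leaves about 35 μL under the retina, roughly 30% below the intended volume, with every bleb falling short. The measurement does not show where the remainder went or the exact mass of drug retained.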